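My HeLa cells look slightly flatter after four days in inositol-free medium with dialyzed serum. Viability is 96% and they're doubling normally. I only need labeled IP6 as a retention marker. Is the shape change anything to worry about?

No, slight flattening with 96% viability and normal doubling is nothing to worry about. HeLa cells often look a little different in dialyzed serum or a new base medium, and IP6 will elute in the same place whatever shape they are. Carry on with the preparation.

If the label has been in for those four days, you can harvest now. If you haven't added it yet, use about 5 to 10 microcuries of tritiated inositol per mL for three to four days, since IP6 labels slowly. Seed so that the cells reach about 80 to 90% confluence at harvest. One 10 cm dish should supply several marker runs.

Wash with cold PBS, extract in ice-cold 1 M perchloric acid for 10 to 15 minutes, and spin out the debris. Neutralize the supernatant with potassium carbonate containing a few millimolar EDTA, which keeps IP6 from being lost with metal precipitates. Add it slowly because it fizzes, leave the tube on ice for a couple of hours, and spin again.

Run a small portion first. IP6 should be the last large peak, and a couple of thousand cpm in it is plenty for a marker. Freeze the rest in single-use aliquots of that size.

I'd only intervene if the cells stop dividing or start detaching, in which case adding 5 to 10 micromolar unlabeled inositol should help, at some cost in incorporation.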